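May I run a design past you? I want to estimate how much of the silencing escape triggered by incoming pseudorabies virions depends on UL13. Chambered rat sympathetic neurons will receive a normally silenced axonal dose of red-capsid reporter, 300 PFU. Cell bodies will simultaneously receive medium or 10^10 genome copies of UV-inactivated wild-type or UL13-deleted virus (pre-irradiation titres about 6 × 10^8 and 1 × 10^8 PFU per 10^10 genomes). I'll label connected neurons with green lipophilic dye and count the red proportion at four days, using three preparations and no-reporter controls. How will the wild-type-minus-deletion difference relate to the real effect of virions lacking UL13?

The difference should be a fair estimate of how much escape is lost when virions lack UL13, at this particle dose.

The thing I pause over is the sixfold gap in PFU per genome. Are you simply giving less of the mutant? After UV treatment, though, neither stock is working by replicating. They act through the proteins that incoming particles deliver, so particle number is the relevant dose, and genome copies are a sensible proxy. A plaque also requires replication and spread, so a lower titre needn't mean less entry. Matching by PFU would mean adding six times as many mutant particles, with all their other tegument proteins, which could hide a real defect.

Could the mutant still deliver too little? Assuming roughly ten thousand neurons per chamber, even that stock supplies around ten thousand formerly infectious units per neuron, so essentially every cell body should receive plenty. And any change in packaging or entry caused by the deletion is part of the effect of virions lacking UL13, although it wouldn't demonstrate a direct action of the kinase in the neuron.

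So I'd keep the genome matching. Calculate the red fraction of green neurons in each preparation, subtract deletion from wild type, and divide by wild type minus medium to get the UL13-dependent share. A deletion value near medium means that most escape depends on UL13, while one near wild type means that little does.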